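When you assign genes to a pathway by matching mutant phenotypes, it is natural to assume that an accepted null makes no protein, and to blame a weak phenotype on a redundant partner. Yet the classic Drosophila draper null, drpr^Δ5, gives Western blot bands matching the short isoforms Drpr-II and Drpr-III in adult heads, even though its brains and ovaries show no Draper immunostaining. A CRISPR frameshift does not guarantee a null either. The drpr^CR1 allele loses full-length Drpr-I but has more Drpr-III than wild type, and it also stains negative.

The Δ5 deletion removes the promoter, part of the 5′ UTR and part of the neighboring gene Oseg4, but spares the draper coding sequence. Its bands may be real Draper, although antibody cross-reaction remains possible. Leftover isoforms might soften a phenotype, but it isn't established that these do.

Measure protein as well as mRNA, because total mRNA can miss a loss entirely. Total drpr mRNA rises in CR1 heads while Drpr-I disappears. Likewise, long-hairpin RNAi driven in glia by repo-Gal4 removes detectable Draper staining without significantly lowering whole-brain drpr mRNA. Staining has limits too, since short-hairpin RNAi looks equally blank yet lowers the mRNA and leaves more dead cells uncleared.

Negative staining alone does not establish a null. Blotting adult head lysate with the C-terminal antibody 5D14 at 1:500 works to reveal the short bands. Run wild type alongside and, if available, a confirmed protein null to identify nonspecific bands. A C-terminal antibody cannot tell you whether an N-terminal fragment remains.

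Don't assume that an allele with residual bands is weak. Δ5 has strong defects, matching CR1 for persisting nurse cell nuclei in the ovary and exceeding it for dead cells and vacuoles in the adult brain. Δ5/CR1 ovaries are worse still, for unknown reasons. Since CR1 is not a complete null, these comparisons cannot show whether Δ5 retains activity. The bands are known from adult heads, so check separately for larvae, pupae, mushroom body pruning or accepted nulls of other genes. If your allele is already verified as null in your tissue and stage, going straight to other candidates is still right.

Otherwise, cross the allele to a deficiency covering the gene and score it beside the homozygote and wild type in your own assay. A worse phenotype over the deficiency suggests residual activity, though an unchanged one doesn't exclude it. If it worsens, first try deleting the coding region or an exon shared by all isoforms, verify protein loss, and score that null before you pursue a redundant partner.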